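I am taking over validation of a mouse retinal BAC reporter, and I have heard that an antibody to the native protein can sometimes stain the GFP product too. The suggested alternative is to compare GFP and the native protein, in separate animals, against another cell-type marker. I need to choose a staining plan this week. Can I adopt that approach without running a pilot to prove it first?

Yes, I can use it now. It is workable, though it hasn't been shown to outperform other independent readouts. Its value is that native protein gets measured in animals with no reporter. In carriers, a leftover native fragment could make a GFP fusion that the antibody stains, creating overlap whatever the reporter's fidelity.

I will pick marker M and account for other cell types it labels. Nontransgenics get M plus the native-protein antibody, and age-matched transgenics get M plus anti-GFP. For each label X, composition is N(X+ and M+)/N(X+), and coverage is N(X+ and M+)/N(M+). I will compare both at two stages, preferably either side of a change in native expression. Even a fusion reporter can agree within roughly five percentage points.

Separate animals and stains limit my claim to populations. For individual cells, I would first try a probe against a region missing from the transgene product. I will start the marker staining this week, while sequencing the junction and comparing native-antibody staining across genotypes before trusting any direct overlap.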